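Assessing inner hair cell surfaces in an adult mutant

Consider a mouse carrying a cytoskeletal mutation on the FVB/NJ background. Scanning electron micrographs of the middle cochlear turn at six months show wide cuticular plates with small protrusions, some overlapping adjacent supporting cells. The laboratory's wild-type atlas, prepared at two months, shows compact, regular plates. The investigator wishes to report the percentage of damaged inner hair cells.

A count based on that atlas could label healthy cells as damaged. In FVB/NJ mice, normal plates can become enlarged and knobbed by about four months and overhang their neighbors by six. Neither adulthood nor good hearing guarantees a stable shape.

Define damage using six-month wild types of the same background and cochlear position. These also verify the change, which has been described in only one colony. Resolve uncertain protrusions with radial sections under transmission electron microscopy: healthy plates remain dense throughout, while diseased plates may be discontinuous or pushed aside.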